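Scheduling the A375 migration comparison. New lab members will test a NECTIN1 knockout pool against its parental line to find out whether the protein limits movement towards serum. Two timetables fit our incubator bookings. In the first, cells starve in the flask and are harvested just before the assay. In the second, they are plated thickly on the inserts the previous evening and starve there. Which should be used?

Use the second timetable. With the first, parental cells migrate about as much as knockouts, probably because they lack adherens junctions, and you risk a false negative.

1. Plate 40,000 cells on each 6.5 mm insert with 8 µm pores. Density matters as well as timing, and a tenth as many cells loses most of the difference.
2. Leave the inserts for 12 hours with serum-free medium on both sides. Densely settled parental cells migrate less than knockouts, so never cut this step to save time.
3. Check that this medium and its supplements contain no insulin or IGF1. Both suppress junction formation in A375.
4. Process spare inserts at transfer for viability, junction staining and cells already underneath. These establish the condition of the controls and your starting count.
5. Move the remaining inserts into wells containing serum for 6 hours. This starts the gradient only after settling is complete.
6. Subtract the starting counts so that overnight crossing is excluded. If the genotypes match and the parental cells lack junctions, correct the setup and repeat the run.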